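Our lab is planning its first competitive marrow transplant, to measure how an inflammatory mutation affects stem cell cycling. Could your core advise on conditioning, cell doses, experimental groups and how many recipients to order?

Assuming C57BL/6 mice, I'd set up two groups, mixing either mutant or wild-type littermate CD45.2 marrow 1:1 with the same preparation of CD45.1/CD45.2 competitor marrow. Use CD45.1 recipients aged 8 to 12 weeks so that residual host cells are distinguishable. Order 24, giving ten per group plus spares, and use at least three sex-matched donors per genotype, ideally across two transplants.

Give two doses of about 5 Gy, three to four hours apart, confirming the dose for your irradiator and animal protocol. Inject one million whole marrow cells from each source intravenously within 24 hours. Provide wet food, follow local antibiotic practice and monitor daily for two weeks. Busulfan is an alternative if radiation injury would obscure your phenotype.

Measure donor stem cell frequency first, since inflammation can change it. If it differs substantially, transplant about 200 sorted stem cells with 300,000 competitor marrow cells instead.

Bleed every four weeks and assess cycling at 16 weeks, once regeneration has settled. Use Ki-67 and DAPI on CD150 positive, CD48 negative LSK cells, adding EPCR because inflammation raises Sca-1. Compare mutant with competitor cells within each mouse, but don't assume that a gap is intrinsic, since inflammation or competition may change the competitors' cycling too. To see which population changed, compare the cycling fraction of mutant cells with that of littermate cells in the control group, and competitor cells between groups for bystander effects.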